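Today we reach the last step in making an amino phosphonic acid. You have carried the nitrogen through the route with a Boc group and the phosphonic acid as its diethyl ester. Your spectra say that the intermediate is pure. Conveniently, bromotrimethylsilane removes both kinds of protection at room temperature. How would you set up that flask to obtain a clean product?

Ask yourselves where the ethyl groups go. They become two equivalents of ethyl bromide, sitting beside a newly exposed amine. You might answer that without base the amine stays protonated. But this dry reaction need not make enough acid, and once nitrogen is ethylated, no evaporator will rescue it.

So put a trap in first. Use 3-mercaptopropyl silica, supplying three to four equivalents of thiol, together with three to four equivalents of triethylamine. We presume the base helps sulfur take the ethyl group. By itself, it could make matters worse.

Slurry everything in dry acetonitrile under nitrogen, drip in about eight equivalents of bromotrimethylsilane at zero degrees, and stir at room temperature until LC-MS shows complete deprotection. Filter, evaporate and give the residue an hour in aqueous methanol. Wash the silica with that solvent too, then desalt the combined material.

Experience here covers just one compound family, so start small. Check the desalted product for an extra 28 mass units and N-ethyl methylene protons near 3.2 ppm.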